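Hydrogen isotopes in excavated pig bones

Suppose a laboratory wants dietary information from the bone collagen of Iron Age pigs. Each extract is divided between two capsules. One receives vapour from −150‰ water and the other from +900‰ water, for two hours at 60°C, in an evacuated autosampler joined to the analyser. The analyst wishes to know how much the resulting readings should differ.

Only about 6% of collagen hydrogen, roughly 5–10%, exchanges under these online conditions. Multiplying by the 1050‰ gap predicts readings about 60–65‰ apart. The traditional 17–25% derives mainly from offline techniques, which may count re-adsorbed water, and it overpredicts even after a generous discount for mild treatment. A small separation is therefore no sign of failure.

Because findings differ between laboratories, verify the fraction for every extract. Divide the observed separation by 1050α, where α is the chosen fractionation factor, and correct the sample with that result.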